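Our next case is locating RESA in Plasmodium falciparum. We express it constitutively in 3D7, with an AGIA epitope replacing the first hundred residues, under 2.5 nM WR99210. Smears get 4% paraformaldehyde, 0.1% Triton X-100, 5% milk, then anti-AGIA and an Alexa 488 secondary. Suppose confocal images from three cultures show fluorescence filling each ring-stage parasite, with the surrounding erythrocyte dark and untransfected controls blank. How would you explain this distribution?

Native RESA is stored in merozoite dense granules, released after invasion and exported to spectrin beneath the erythrocyte membrane. A ring-infected cell should therefore show a fluorescent rim. Blank untransfected controls establish that the signal comes from the construct, but cannot show that the construct travels as RESA does.

Working backwards leads to the tag's placement. RESA's first hundred residues contain its recessed hydrophobic signal sequence and its PEXEL-type export motif. Replacing them removes the information needed to enter the endoplasmic reticulum and reach the host cell. However innocuous the small epitope is, this deletion should essentially abolish export.

Constitutive expression could also cause retention through mistiming or overload, but that would more likely give perinuclear or vacuolar staining with some export. It explains a filled parasite and a completely dark erythrocyte poorly.

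The distribution is thus best read as a construct artefact: truncated RESA, lacking its targeting signals, remains in the parasite cytosol. It does not reveal where native RESA resides. The remedy is to keep the N-terminus intact and place AGIA at the C-terminus, preferably under the native promoter, then compare with anti-RESA staining of parental 3D7. That should show dense granules in merozoites and the erythrocyte rim in rings.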